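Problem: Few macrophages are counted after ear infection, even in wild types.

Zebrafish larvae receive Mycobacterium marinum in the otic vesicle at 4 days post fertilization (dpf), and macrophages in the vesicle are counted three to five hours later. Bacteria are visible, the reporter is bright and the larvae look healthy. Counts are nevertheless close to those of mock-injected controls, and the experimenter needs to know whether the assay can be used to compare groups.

Inspect the tissue surrounding the ear and include it in the count. At 4 dpf, macrophages can reach the ear in numbers while few enter the cavity, so an empty vesicle does not show that recruitment failed.

To rescore, graph cell density by distance outside the wall for infected and mock-injected wild types. The point where the graphs join sets the outer limit of the counting zone. Apply that limit unchanged to all groups. List cavity and surrounding cells separately, and analyse their total. Correct for resident and injury-attracted cells by taking each group's mock mean away from its infected mean.

To verify the fix, move the limit a little inward and outward and confirm that the conclusion stands. Record several movies covering hours one to five to see where cells settle. Only qualitative observations support this age effect, so no correction factor exists for old cavity counts.

If the images exclude the surroundings, repeat with a larger field. If a cavity-only score is required, inject at 3 dpf, when macrophages enter more readily.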